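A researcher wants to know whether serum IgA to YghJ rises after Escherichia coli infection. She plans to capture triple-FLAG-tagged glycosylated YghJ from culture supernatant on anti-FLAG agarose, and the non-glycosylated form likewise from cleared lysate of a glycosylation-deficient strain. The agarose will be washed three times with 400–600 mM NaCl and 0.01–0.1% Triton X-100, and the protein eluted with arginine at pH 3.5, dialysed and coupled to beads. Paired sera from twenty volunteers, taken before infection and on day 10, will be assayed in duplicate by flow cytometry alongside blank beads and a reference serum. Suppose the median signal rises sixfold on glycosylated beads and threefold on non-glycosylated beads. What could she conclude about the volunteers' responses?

Both antigens come from E. coli, so any bacterial proteins that co-purify could also bind IgA raised by the infection, and blank beads would not reveal this. To explain the result, however, they would have to survive tag-specific capture and three high-salt detergent washes, then bind enough antibody to rival YghJ. Those washes remove most loosely associated protein, so YghJ should dominate what is coupled to the beads. The two preparations also come from different sources, supernatant and lysate, which would carry largely different contaminants, yet both show a rise. Trace proteins are therefore an unlikely explanation for increases of this size.

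She can reasonably conclude that serum IgA to YghJ rose in this group by day 10, although the medians do not mean that every volunteer responded. The threefold rise on non-glycosylated beads indicates that part of the response recognises the protein itself. The larger, sixfold rise on glycosylated beads, if consistent within individuals, suggests that the volunteers also made IgA against epitopes that depend on glycosylation.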